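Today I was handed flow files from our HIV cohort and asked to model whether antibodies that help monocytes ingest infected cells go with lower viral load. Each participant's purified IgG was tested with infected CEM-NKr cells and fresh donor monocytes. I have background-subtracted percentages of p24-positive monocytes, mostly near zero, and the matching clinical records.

I can't model these scores until I know uptake was possible. CEM-NKr cells are bigger than monocytes and probably resist engulfment, so active samples could score zero and hide an association. I'll request a rerun using the smaller primary CD4+ T cells, activated and 10–40% infected. My predictor will be percent p24-positive monocytes with participant IgG minus percent with irrelevant IgG. The evidence is thin and labs report differing results, so I'll first have a subset tested on both targets. A response confined to primary cells would disqualify the existing scores.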